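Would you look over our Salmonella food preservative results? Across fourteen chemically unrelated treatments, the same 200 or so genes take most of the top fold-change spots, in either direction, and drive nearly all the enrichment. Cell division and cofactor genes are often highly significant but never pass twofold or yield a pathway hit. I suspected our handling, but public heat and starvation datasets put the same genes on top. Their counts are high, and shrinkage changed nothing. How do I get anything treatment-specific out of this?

Those 200 genes probably have high transcriptional plasticity, swinging under almost any stress, while tightly regulated division and cofactor genes barely move. Shrinkage only addresses replicate noise, so I'd regress plasticity out before ranking.

1. Gather several hundred diverse public Salmonella samples, dropping poor libraries and short or patchily expressed genes. Using TMM normalisation, calculate each gene's mean and SD of log2(RPKM + 1).
2. Fit SD against mean by LOESS (span 0.7, degree 1). Plasticity is the residual plus the average fitted SD.
3. For each treatment's genes with adjusted P below 0.05, without a twofold cutoff, fit log10|log2 fold change| against log10(plasticity), up and down separately (span 0.5, degree 1).
4. Run preranked GSEA on 10^residual + 10^(mean fitted value), restoring the original sign. Absolute scores should no longer correlate with plasticity.

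Steady pathways can now surface, while those that vanish may still be responding, just not unusually. This isn't proven better than Wald ranking, so report both and confirm new hits independently.

Without a compendium, take each gene's log2 fold change, subtract its median in the other thirteen treatments and divide by its median absolute deviation, floored at its typical standard error so flat genes don't explode. Rank all expressed genes on that, though centring will hide a mechanism many preservatives share.

Either way, test specificity with a DESeq2 contrast of that treatment against the average of the others, and check the original direction, since an unusually weak induction also comes out negative there. Also plot the shared response against growth inhibition. If they track, include inhibition as a covariate or compare equally inhibitory doses next time.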